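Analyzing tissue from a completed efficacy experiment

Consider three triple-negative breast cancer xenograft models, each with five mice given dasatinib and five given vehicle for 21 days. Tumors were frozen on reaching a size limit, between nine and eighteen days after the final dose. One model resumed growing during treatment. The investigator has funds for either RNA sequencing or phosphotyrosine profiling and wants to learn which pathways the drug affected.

Tumors dosed with dasatinib for weeks can remain underphosphorylated for one to three weeks afterward. Predicting recovery from plasma half-life would therefore waste informative tissue. Choose phosphotyrosine profiling, because transcripts may show no shared response. Within each model, calculate log2(treated / mean vehicle) from loading-corrected intensities, and look for joint decreases in Src family kinases, substrates such as CDCP1, and ephrin receptors. Include the regrowing model, since suppression can occur without growth control. Support for this persistence is narrow, so estimate its size from these samples and its duration from timed collections.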